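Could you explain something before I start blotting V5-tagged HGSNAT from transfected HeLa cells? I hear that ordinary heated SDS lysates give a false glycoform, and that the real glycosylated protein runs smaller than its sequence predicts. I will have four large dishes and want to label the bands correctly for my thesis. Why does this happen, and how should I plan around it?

Split one harvest and blot harsh and gentle preparations side by side, since their difference is your best guide to band identity. The harsh one gives mainly a band about 25% above the 62 kDa glycosylated monomer. It is probably an aggregate, as it also builds up in purified HGSNAT kept at 37°C without added lipid. The monomer's fast migration probably reflects unusual SDS binding by its hydrophobic helices.

Extract half your cells directly in 2% SDS and heat at 65°C in reducing buffer. Break the remainder with six freeze-thaws in PBS plus protease inhibitors, and collect membranes (100,000 g, 30 minutes, 4°C). Homogenize them in Tris-buffered saline with inhibitors and 1% dodecyl maltoside, rotate overnight at 4°C, and respin. Leave both fractions overnight at room temperature in reducing buffer with 2% SDS. Load matched cell equivalents, including the pellet to see what escaped extraction.

The gentle route yields more monomer, but it changes detergent, membrane isolation, timing and clearing as well as temperature. Follow it in full before trying any shortcut.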